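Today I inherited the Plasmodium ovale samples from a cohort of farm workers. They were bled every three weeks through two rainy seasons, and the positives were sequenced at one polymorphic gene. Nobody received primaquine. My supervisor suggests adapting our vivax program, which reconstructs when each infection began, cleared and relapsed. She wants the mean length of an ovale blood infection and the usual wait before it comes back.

Ovale also relapses, and one gene cannot separate a matching relapse from continued carriage. For vivax, such programs tend to chop long infections into pieces, making both quantities she wants too small. I expect the same here, although that is an extrapolation I need to test. I will generate artificial cohorts on our schedule, including infections several times longer than my estimate, and analyze them with identical priors. Unless the program recovers those long durations, I will present both numbers as probable minimums and say that carriage could last much longer.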